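Mutating an ion channel is meant to reveal where a drug acts. In ASIC3, some mutations on the outer surface eliminate one of amiloride's effects on gating. They also disturb drug-free gating, however, so those residues may get undeserved credit for binding the drug.

Prolines are placed in the herpes protein gB to exclude its postfusion form during imaging. The closed form disappears as well, probably because it shares a straight helix that prolines disrupt. Both tools change something that their users were counting on keeping.

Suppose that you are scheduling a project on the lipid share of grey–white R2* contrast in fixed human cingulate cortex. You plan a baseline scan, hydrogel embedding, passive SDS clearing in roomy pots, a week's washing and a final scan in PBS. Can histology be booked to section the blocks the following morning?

Your comparison also counts on keeping something, namely the concentration of whatever is not lipid. SDS is your mutation, and its side effect is swelling to as much as triple the volume, which persists in PBS. This probably deepens the contrast loss, giving lipids undeserved credit, and sectioning would end your chance to check.

Please postpone histology, because even near-zero contrast would not establish a lipid origin. Allow time for volume and rates to stabilize in 47.5% 2,2′-thiodiethanol, and book another scan once the blocks regain their original size. Preliminary evidence suggests that contrast partly returns. Include a solvent vial, check adjacent tissue for iron loss, and release the blocks only after both cleared states are recorded.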